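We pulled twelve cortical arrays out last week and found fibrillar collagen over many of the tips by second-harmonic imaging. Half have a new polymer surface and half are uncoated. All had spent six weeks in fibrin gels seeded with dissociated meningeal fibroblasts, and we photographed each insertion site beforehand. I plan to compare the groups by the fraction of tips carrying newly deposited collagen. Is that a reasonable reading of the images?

Yes, it is. On arrays withdrawn from a brain, tip collagen may be native pia that came out with the device, and its vessels should be compared with a pre-implant photograph. Your gels began as fibrin and dissociated cells, so they contained no pial membrane, and the fibrillar collagen formed in culture.

Apply one threshold, set against an unused array of each type, and score the tips blind to coating. Divide positive tips by tips examined for each array, then compare groups with independent gels as the replicates.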